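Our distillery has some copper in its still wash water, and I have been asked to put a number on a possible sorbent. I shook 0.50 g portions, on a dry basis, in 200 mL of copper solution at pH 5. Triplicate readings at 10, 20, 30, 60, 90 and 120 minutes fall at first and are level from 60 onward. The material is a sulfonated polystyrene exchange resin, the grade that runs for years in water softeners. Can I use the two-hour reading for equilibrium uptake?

Yes, you can. Multiply the fall in copper concentration, in mg/L, by 0.200 L and divide by 0.50 g. Do this for each flask, then quote the average in mg/g together with the spread.

I would hesitate if your solid were one that breaks down or recrystallises during the test, as some metal–organic frameworks do. Such materials may hold more copper early on than they keep. The evidence for that is uneven between labs, so if you ever try one, check it by sampling through a full day. Softener resin keeps its structure in mildly acidic water, which leaves no breakdown to drive copper back out. Your level readings can be taken at face value, and you need no extended run or structural analysis.

Record the starting concentration, resin dose, pH, temperature and contact time beside the result, since it applies to those conditions. When you move on to sizing a unit, use the same two-hour procedure with several doses in the actual wash water, because calcium and magnesium will compete with copper for the resin.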